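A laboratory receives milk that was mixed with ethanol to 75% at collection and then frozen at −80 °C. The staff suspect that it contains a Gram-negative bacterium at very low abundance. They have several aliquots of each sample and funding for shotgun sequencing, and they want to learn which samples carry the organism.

**Why does the usual total DNA extraction fall short?**
Host DNA typically takes over 95% of reads, hiding rare bacteria.

**What should replace it, given the ethanol?**
Selective host lysis can still work. Pellet the milk, remove all supernatant, resuspend in PBS and complete HostZERO depletion before bead beating.

**How should success be judged?**
Evidence for ethanol tolerance is narrow, so compare depleted and undepleted portions spiked before preservation. Target reads per million should rise and clearly exceed those in unspiked milk. Sequence kit blanks too, because reagents can mimic Pseudomonadaceae enrichment.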